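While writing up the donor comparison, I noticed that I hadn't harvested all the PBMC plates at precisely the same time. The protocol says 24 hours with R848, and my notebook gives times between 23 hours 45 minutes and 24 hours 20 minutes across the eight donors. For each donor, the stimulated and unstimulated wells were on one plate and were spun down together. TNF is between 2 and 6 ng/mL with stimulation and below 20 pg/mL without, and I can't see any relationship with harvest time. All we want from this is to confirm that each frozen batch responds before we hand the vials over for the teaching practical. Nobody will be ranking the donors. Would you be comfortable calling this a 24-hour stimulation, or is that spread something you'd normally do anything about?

Yes, I'd call that a 24-hour stimulation without hesitation. Your largest deviation is 20 minutes, or about 1.4% of the incubation, and most of the TNF is released well before then. Each donor's stimulated and unstimulated wells were harvested together, and the difference is at least a hundredfold, so all eight batches clearly respond.

In the write-up, you could say, "PBMCs were stimulated with R848 for 24 hours (actual range 23 h 45 min to 24 h 20 min)." There's nothing to correct or repeat, so go ahead and hand over the vials.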